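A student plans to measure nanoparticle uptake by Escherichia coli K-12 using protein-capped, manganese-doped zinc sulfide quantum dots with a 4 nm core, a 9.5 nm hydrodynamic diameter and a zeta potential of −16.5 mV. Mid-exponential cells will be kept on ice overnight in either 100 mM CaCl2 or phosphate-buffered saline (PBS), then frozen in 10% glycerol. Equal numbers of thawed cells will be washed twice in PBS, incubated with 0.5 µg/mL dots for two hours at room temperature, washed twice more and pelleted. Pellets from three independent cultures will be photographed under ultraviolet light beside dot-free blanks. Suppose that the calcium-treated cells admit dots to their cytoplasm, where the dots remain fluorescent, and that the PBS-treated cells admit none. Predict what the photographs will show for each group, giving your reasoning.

The calcium-treated pellets should glow orange under ultraviolet light in all three cultures. The PBS-treated pellets should look much like the dot-free blanks, showing only the cells' faint bluish or greenish autofluorescence.

The colour comes from the manganese dopant. The zinc sulfide core absorbs ultraviolet light and passes the energy to Mn2+ ions, which emit at roughly 590 nm. Dots that have entered the cytoplasm stay with the cells during washing, and pelleting concentrates them into a small volume. In the PBS group the dots remain outside and are discarded with the supernatants. If each wash leaves behind roughly 5% of the liquid, two washes dilute the remaining free dots about 400-fold.

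Dots stuck to the outer membrane could in principle light up a pellet without entering, but this would require binding strong enough to survive washing. These protein-capped dots are negatively charged, as is the lipopolysaccharide surface of E. coli, so adhesion is unfavourable. Calcium could bridge the two, but the cells are washed twice in PBS before meeting the dots, which removes free and loosely bound calcium, and the two later washes remove weakly attached particles. Surface binding is therefore unlikely to give the PBS pellets a noticeable glow.

With equal cell numbers and the same dose of dots, the photographs should show orange fluorescence in the calcium-treated pellets and essentially background fluorescence in the PBS-treated ones.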